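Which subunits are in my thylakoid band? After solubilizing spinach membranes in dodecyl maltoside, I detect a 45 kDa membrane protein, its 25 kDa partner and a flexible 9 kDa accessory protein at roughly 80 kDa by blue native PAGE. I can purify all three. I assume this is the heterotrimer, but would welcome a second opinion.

The arithmetic cannot settle it. A floppy subunit may push the trimer much higher, yet reach 80 kDa itself by oligomerizing. Make composition-checked pairs and trimer, and compare their positions with your band and with a concentration series of each isolated subunit. Crucially, detergent and lipid also shift membrane proteins, so mimic your extract's conditions or spike the standards in before dismissing any candidate. Favor whichever species then coincide with your band, allowing for mixtures. Reports conflict on how general these effects are, so verify them with your preparation.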